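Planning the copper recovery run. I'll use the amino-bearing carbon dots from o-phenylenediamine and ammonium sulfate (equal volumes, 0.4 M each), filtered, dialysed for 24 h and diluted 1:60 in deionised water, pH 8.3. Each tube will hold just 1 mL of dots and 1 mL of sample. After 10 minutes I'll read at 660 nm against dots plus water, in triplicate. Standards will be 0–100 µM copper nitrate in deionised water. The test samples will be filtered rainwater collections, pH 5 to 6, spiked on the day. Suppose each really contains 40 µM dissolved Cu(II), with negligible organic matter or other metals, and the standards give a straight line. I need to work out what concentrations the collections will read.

I picture a copper ion just spiked into the rainwater. At pH 5 to 6 it is mostly hydrated Cu(II), with almost no organic matter to capture it. It should stay dissolved during a same-day wait, much like its counterpart in a standard.

Then it meets the dots and is diluted to 20 µM. Without a buffer, could it find their amino groups protonated by the rainwater? At pH 5 to 6, the sample brings only 0.5–5 µM of free acid after mixing. Air-exposed deionised water is itself around pH 5.6, so the standards bring similar acidity and dissolved carbon dioxide. Aromatic amines are also weak bases and should remain largely unprotonated. A substantial difference would need something nearer pH 4, with ten times the acid of my most acidic collection.

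Over the next ten minutes, the ion might hydrolyse instead of binding, since the dots started at pH 8.3. But that weakly buffered alkalinity falls on mixing, and the dots compete for the copper immediately. An ion in the 40 µM standard faces essentially the same choices for the same time, so any modest diversion is already in the calibration. At the reading, both should be in much the same state.

I expect each collection to read about 40 µM, or roughly 100% recovery. Standards and samples undergo the same twofold dilution, so I need no correction when I plot the standards at their original concentrations.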